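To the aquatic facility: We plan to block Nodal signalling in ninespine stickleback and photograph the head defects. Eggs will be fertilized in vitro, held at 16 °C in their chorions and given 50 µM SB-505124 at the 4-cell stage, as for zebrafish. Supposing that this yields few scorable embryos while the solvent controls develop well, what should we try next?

You would be importing two settings from zebrafish, a concentration and a starting age. Species can differ in when they tolerate a treatment, so varying only the amount may repeat the same mistake in every well.

Medaka give grounds for suspecting this. They are reported to disintegrate if SB-505124 is added before the blastula stage, yet just 7.5 µM added to blastulae gives intact embryos with missing somites, severe nervous system defects and frequent cyclopia. The cause is unknown, and no such restriction is established in sticklebacks. If yours share it, however, a dilution series begun at four cells could persuade you that a usable drug is useless.

Try crossing stage with dose. Start separate groups at four cells, early blastula and late blastula, judged by appearance, and give each 7.5, 15 or 50 µM, or solvent alone. As a guide, three-spined stickleback respond to 15 µM added about 20 hours after fertilization at 16 °C. Follow the embryos for about five days, scoring survival and defects separately. Then adopt the stage that keeps them whole and the lowest dose that gives consistent defects.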